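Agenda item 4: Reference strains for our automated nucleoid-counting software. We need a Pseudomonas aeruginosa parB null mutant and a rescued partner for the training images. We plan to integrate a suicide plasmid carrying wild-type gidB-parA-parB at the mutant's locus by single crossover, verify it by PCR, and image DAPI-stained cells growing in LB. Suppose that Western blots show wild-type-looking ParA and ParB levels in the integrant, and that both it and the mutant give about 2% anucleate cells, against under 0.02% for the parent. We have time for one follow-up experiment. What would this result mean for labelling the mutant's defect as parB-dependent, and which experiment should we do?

A hundredfold excess of anucleate cells is too large to blame on counting noise, given adequate cell numbers, and the parent controls for staining and growth in LB. Failure to rescue despite normal protein levels would ordinarily suggest a second mutation. That reading assumes that the integrant is functionally wild type at the par locus.

There is a good physical case that it is not. A single crossover retains the mutant allele, duplicates the cloned region and inserts an entire plasmid near the replication origin and the principal parS sites. This could disturb local transcription, the regulation of ParA and ParB, or the organization of the region on which they act. A Western blot reports average abundance and cannot show that partition complexes work in individual cells. The mutant could thus missegregate because it lacks ParB, and the integrant because of its rearranged locus. Matching frequencies need not be a coincidence, since any disabling of the same system could give about 2%.

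A secondary mutation remains possible, as does an unnoticed change in the cloned genes or interference from a residual ParB fragment. Simple loss of ParA is unlikely in the integrant, given the blot. None of these observations excludes parB dependence, and the phenotype is the expected one for defective partitioning.

Integrating the plasmid into the parent would test whether the construct is harmful, but would neither establish the mutant's cause nor supply a rescued strain. Ectopic expression would introduce dosage uncertainty. Restoring the native locus removes the vector, duplication and mutant allele together while retaining the mutant's background. Recovery would then implicate the parB lesion, and persistence would implicate a change elsewhere.

Treat the failed rescue as inconclusive: parB dependence remains likely but unproven, and the integrant should not be labelled rescued. Use the follow-up to restore a single, sequence-verified wild-type locus in the mutant by markerless allelic exchange, and count anucleate cells alongside the parent and mutant. Apply the parB-dependent label only if the frequency returns near the parental level.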